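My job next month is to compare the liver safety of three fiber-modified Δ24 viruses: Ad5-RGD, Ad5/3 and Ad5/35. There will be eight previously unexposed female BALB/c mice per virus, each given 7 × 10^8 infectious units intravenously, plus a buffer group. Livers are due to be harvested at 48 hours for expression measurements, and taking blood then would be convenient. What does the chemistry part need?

Harvest blood alone could flatter all three. They push ALT up at 12 hours, and it can settle by 48. My bet is that capsids killing Kupffer cells account for some of that.

I can't just move the bleed earlier, though, as other vectors and strains can show serious late damage. Labs get differing answers there, so I'll check a few of our mice first, with humane endpoints fixed.

I'll measure ALT and AST against buffer at both 12 and 48 hours. If only the early values rise, I'll rank on those.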